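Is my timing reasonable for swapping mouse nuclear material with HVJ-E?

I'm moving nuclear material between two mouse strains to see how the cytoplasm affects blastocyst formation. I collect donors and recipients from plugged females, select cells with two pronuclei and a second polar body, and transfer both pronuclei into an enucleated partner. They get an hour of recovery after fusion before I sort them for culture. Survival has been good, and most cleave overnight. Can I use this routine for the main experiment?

Go ahead with your routine, including the hour of recovery.

A rest after fusion is a concern when spindles are moved between unfertilized metaphase II eggs. The manipulation can activate them, HVJ-E notwithstanding, and meiosis then gets under way while they await sperm injection. People doing that work can inject the intact recipient first and follow at once with a quick exchange in low cytochalasin. The benefit has not been uniform across labs, so they should check it against their usual order.

Your cells already have two pronuclei and a second polar body. Sperm has activated them and meiosis is finished, so it cannot restart too soon. Standard pronuclear transfer is appropriate.

1. Choose donors and recipients at similar pronuclear stages, and work well before the pronuclei break down.
2. Put a small group in warm handling medium with your usual cytoskeletal inhibitors, commonly cytochalasin B and nocodazole.
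3. Open the recipient's zona and draw out both pronuclei without rupturing the membrane.
4. Collect both donor pronuclei in a karyoplast, taking little cytoplasm to limit mitochondrial carryover.
5. Expose the karyoplast briefly to HVJ-E and seat it beneath the recipient's zona, touching the cell.
6. Wash out the inhibitors through several drops and leave the embryos in the incubator for your usual hour.
7. Discard lysed or unfused pairs, verify that the rest contain two pronuclei, and culture them.
8. Record cleavage the next day and blastocysts at a fixed time, dividing each count by the number successfully reconstructed.

Run transfers within each strain as well as between strains, since that comparison separates the effect of foreign cytoplasm from the effect of surgery. Culture some untouched zygotes in every session too, and report fusion and survival separately so that technical losses are not mistaken for poor development.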